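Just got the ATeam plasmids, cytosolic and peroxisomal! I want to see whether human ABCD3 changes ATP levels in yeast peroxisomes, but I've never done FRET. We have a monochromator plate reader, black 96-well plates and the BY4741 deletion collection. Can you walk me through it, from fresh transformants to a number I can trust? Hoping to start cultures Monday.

Grow the cells on ethanol, because the usual inducer, oleate, yields oleoyl-CoA, which appears to compete with ATP at ABCD3 and could hide your effect.

Make the first week a pilot to check that the peroxisomal signal is measurable and responds to ATP. Your readout is the YFP/CFP emission ratio, which rises with ATP.

- Transform by Friday. Give wild type and ant1Δ, which lacks the main peroxisomal ATP carrier, each sensor plus ABCD3 or empty vector on different markers. Include sensor-free controls.
- On Monday, start three colonies each in selective medium with 0.3% glucose. On Tuesday, shift overnight to 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6 and required supplements. Omit Tween 80, an oleate ester. Your promoters must work without oleate, as CTA1 and TEF1 do.
- On Wednesday, check for peroxisomal dots by microscopy. Wash twice, resuspend in 50 mM MES at pH 6 with 2% glucose to equalize cytosolic ATP, and load 200 µl at OD600 1 to 2 in triplicate.
- Read promptly from the top, exciting at 430 nm and collecting 480 and 530 nm at fixed gains. Subtract sensor-free cells from each channel, then divide 530 by 480.
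- In parallel glucose-free wells, add 20 mM 2-deoxyglucose and 2 µM antimycin A to deplete ATP, and follow for 30 minutes.

Trust the ratio if both channels are at least about three times background and depletion lowers it. If it's too dim, try more cells, then microscopy.

Report ABCD3 versus empty vector across three days. A peroxisomal shift without a cytosolic one is your best evidence, ideally confirmed as absent with an ATP-insensitive ATeam. If nothing shifts, try ant1Δ pxa1Δ pxa2Δ, which has less background ATP uptake.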